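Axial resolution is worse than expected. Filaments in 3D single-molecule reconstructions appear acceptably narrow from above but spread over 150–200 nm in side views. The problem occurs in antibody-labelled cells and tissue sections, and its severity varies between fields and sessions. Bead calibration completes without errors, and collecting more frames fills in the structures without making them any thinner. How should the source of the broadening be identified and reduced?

The likeliest cause is sample-induced aberration, which makes molecules inside the specimen look different from calibration beads on the coverslip. Axial drift comes next, followed by low photon counts and high background. Antibody size cannot explain it, because that would broaden the top view too.

To separate them, split an existing acquisition into time blocks and measure the axial width of one filament in each. Thin but displaced blocks indicate drift. If every block is thick, compare fields: broadening that grows with depth suggests aberration, while sharpening when only bright, isolated localizations are kept suggests poor signal or overlapping emitters.

For aberration, adjust the correction collar or deformable mirror at the imaging depth, and fit with a PSF measured there or retrieved from the blinking data, for example with INSPR. Tens of micrometres deep with an oil objective, residual spherical aberration can leave astigmatic spots too round for refitting to recover z precision. If so, increase the mirror's astigmatism with depth, using PSF simulations to match the coverslip calibration curve. For drift, allow an hour of warm-up, engage the focus lock and apply 3D fiducial or cross-correlation correction. For poor signal, use fresh buffer, inclined illumination and less 405 nm activation.

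Image Alexa Fluor 647 microtubules near the coverslip each session as a benchmark, aiming for an axial FWHM of roughly 60–90 nm. If these are also thick, check for oil bubbles and weak astigmatism, then recalibrate. If only deep structures remain broad, use thinner sections, index-matched buffer or a silicone objective.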